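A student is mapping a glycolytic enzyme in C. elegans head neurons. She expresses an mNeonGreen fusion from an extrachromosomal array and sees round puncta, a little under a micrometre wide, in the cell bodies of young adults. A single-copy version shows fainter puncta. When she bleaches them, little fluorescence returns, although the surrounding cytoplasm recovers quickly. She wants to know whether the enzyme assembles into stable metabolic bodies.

Question 1: Do the single-copy puncta and poor recovery establish that the enzyme assembles?

Answer: No. Despite being monomeric in vitro, mNeonGreen alone forms largely immobile foci of this size in neuronal cell bodies. They are prominent with multicopy expression and persist weakly at single copy. Moving the tag could preserve them too, and bleaching cannot distinguish them from genuine stable structures.

Question 2: Which two experiments matter most?

Answer: She should express mNeonGreen alone, matching promoter, expression level, neurons and age, and compare the size and frequency of foci in unsaturated images. She should also rebuild the fusion with monomeric EYFP (A206K), which stays diffuse by itself, and compare both fusions at similar, near-native expression. mCherry is unsuitable because it also aggregates.

Question 3: When may she trust the puncta?

Answer: They must survive the swap, be absent from the matching tag-only control and agree with antibody staining or a compartment marker. Until then, they are possible tag aggregates. Evidence on this artefact is limited, so her controls must decide the matter.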